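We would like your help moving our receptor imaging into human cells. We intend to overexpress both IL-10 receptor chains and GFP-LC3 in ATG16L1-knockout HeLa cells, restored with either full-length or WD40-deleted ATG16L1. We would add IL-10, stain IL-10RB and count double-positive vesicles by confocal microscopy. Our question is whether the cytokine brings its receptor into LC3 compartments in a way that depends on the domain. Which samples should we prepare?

Internalised IL-10RB barely overlaps with LC3 after IL-10 alone in engineered mouse fibroblasts, but overlaps substantially after bafilomycin A1 pretreatment, and less so without the WD40 domain. Your cytokine-only design could therefore leave little to compare. In HeLa cells, overexpressed IL-10RB overlaps with GFP-LC3 under bafilomycin even without added IL-10, so you will particularly need a drug-only sample.

Prepare both lines with IL-10 only, drug only and both. For the combination, try 100 nM bafilomycin for one hour first, and then add 50 ng/ml IL-10 for 30 minutes without washing. Give the drug-only cells the same total exposure.

Record total receptor vesicles, LC3-positive ones and their ratio for every cell, and offset one channel to gauge chance coincidence.

If IL-10 alone distinguishes the lines, continue without the drug. If they separate only when it is present, pretreat both and call the readout overlap under bafilomycin. In that case, credit IL-10 only if the combination gives more LC3-positive receptor vesicles per cell than the drug alone. Otherwise, report the genotype difference without attributing it to the cytokine.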